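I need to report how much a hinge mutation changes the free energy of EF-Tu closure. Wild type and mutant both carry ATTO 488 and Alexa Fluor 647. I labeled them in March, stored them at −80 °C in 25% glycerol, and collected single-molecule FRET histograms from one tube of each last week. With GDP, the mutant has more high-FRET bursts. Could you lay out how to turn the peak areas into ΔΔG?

First remeasure both proteins freshly labeled and never frozen. Thawing this labeled protein can unpredictably add a population at E = 0.9–1, despite the glycerol, so your difference could belong to the tubes. If a tenth of the molecules were spurious, a true 10% compact would read as 19%, shifting ΔG by nearly 2 kJ/mol.

Incubate 0.5–1 µM protein with 10 mM GDP for two hours at 37 °C. Dilute to 50–100 pM with 1 mM GDP and 0.1 mg/mL BSA. Confirm separately that a nonhydrolyzable GTP analog favors closure, and collect at least three measurements from two purifications per protein.

From the compact fraction p of doubly labeled molecules, calculate ΔG = −RT ln[p/(1 − p)], then subtract wild type from mutant.

How often the artifact appears is unknown, so check each March tube with GDP before using it. Reject it if its fraction above 0.9 exceeds that variant's fresh reference by more than the replicate scatter. Trimming those bursts would also remove real compact molecules.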